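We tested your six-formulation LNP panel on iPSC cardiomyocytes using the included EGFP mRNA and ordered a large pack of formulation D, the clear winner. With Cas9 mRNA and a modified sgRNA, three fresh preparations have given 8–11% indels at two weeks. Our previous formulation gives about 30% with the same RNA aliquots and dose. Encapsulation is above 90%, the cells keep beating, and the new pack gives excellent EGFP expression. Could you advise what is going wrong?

My best bet is that D suits EGFP mRNA but delivers the much longer Cas9 mRNA, or the sgRNA, less effectively. The EGFP screen cannot establish the best editing formulation, since rankings can reverse when the cargo changes, and total encapsulation does not show that both RNAs reach the cytosol intact.

I would rescreen all six, even the dim ones, with your editing cargo in triplicate, using your previous formulation as the benchmark. Include D at mRNA:sgRNA mass ratios of 2:1, 1:1 and 1:2, at your usual dose and twice that. Keep the medium identical and read indels at two weeks, as they can accumulate that long in cardiomyocytes.

To locate the problem, compare Cas9 protein from D and your previous formulation by western blot at about 6 and 24 hours. Low Cas9 points to mRNA packaging or release, so check particle size and try roughly 1.5 times more lipid per RNA. Comparable Cas9 points to guide delivery, so increase the guide fraction or package the RNAs separately and dose together.

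Less likely, edited cells are being lost or diluted by dividing non-myocytes, which continued beating would not reveal. Harvest replicate wells around day five, and if indels fall between then and two weeks, shorten the exposure and check cardiomyocyte purity.

Confirm any new winner with a fresh preparation and differentiation before ordering in bulk. If nothing approaches 30%, return to your previous formulation for editing, and send us the comparison so we can discuss options for the large pack.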